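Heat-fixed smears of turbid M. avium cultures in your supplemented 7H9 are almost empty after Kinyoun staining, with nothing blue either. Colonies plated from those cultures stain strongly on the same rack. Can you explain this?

Most likely the smear is washing off the slide. Cells that had lost their acid-fastness would generally stain blue, and your colony smears show that the stains work. Even with albumin present, heat-fixed broth lifts during rinsing, taking the cells with it. UV-C makes the albumin hold, probably by cross-linking it.

For the next set, I would make these changes:

- Spread a drop of broth thinly over a 1 cm circle. ADC or OADC supplies enough albumin, about 0.5%.
- Dry completely in the cabinet, then fix at 65 °C for two hours.
- Expose to UV-C, uncovered and smear up, for 10 minutes in a crosslinker at about 3.5 mW/cm², or at least four hours under the closed cabinet's germicidal lamp. Fixation may not kill every cell.
- Rinse gently, away from the smear, and air dry without blotting. Expect a redder background.

To confirm the cause, stain exposed and shielded smears together and compare cell counts. Lamps vary and UV can weaken acid-fastness, so use the shortest exposure that works. If cells still lift, spin 1 mL at about 3,000 g for 15 minutes in sealed buckets, wash once in sterile water, resuspend in 50 to 100 µL, and try methanol fixation on charged or poly-L-lysine slides. If there are few cells even before staining, check a wet mount and sample the sediment, since clumps settle quickly.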